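A hasty reader, seeing plenty of the shell protein Gag in a pellet from culture fluid, concludes that non-infectious virus-like particles have assembled. Yet a defective Gag can give that band with no particles visible by electron microscopy, probably by riding on shed membrane. A separation collects everything with the right physical behaviour, whatever name we give the fraction.

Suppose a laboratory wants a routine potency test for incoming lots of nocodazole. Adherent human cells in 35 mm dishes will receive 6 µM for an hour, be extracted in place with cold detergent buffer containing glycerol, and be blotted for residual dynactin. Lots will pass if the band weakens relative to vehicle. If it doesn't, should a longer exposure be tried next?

This test equates resisting extraction with occupying one structure, so any other resistant site will inflate the estimate. Dynactin is the marker here, as Gag was, and nuclei offer the alternative route into the sample. Microtubules would seem to have survived, and a good lot would be rejected.

Active nocodazole itself increases residual dynactin, together with dynein, BICD2 and LIS1, while tubulin drops. They apparently shift to the nuclear envelope, and the blot registers the balance over all retained structures. Keep the exposure and change the marker. Judge lots by depletion of tubulin and EML4 or MAP4, backed by tubulin staining, allowing for a few stable microtubules. To explain a stronger dynactin band, image treated and control nuclei before and after extraction.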